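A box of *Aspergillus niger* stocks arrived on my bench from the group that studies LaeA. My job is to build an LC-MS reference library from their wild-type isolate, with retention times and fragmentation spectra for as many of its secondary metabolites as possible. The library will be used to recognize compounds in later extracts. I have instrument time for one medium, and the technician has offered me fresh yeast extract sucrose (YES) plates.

A hasty decision to reject YES because of the LaeA connection could leave me with a smaller library and no benefit. YES causes trouble when someone compares a *laeA* mutant with its parent to infer dependence. It lets the mutant make asperrubrol, atromentin and JBIR86, hiding a requirement that shows on Czapek yeast autolysate agar.

My job involves one wild-type isolate and asks only what it can make. There is no mutant phenotype to hide, and a compound's spectrum is the same whichever regulatory route switched on its production. Abundant production is just what I need, so I will accept the plates.

1. I will inoculate replicate YES plates and keep an uninoculated one as a blank, since yeast extract contributes peaks of its own.
2. I will incubate them in the dark at 25 °C for seven days. That is a workable time, although it is not a proven optimum.
3. I will cut three plugs from every plate, including the blank, and extract them with ethyl acetate, dichloromethane and methanol.
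4. After evaporating the solvent, I will dissolve each residue in methanol and collect accurate masses, retention times and fragmentation spectra.
5. I will remove background features, group the adducts and isotopes belonging to each compound, and keep signals that recur across plates.
6. I will confirm identities against standards where we have them and label database matches as tentative. Each entry will record the strain, medium and culture age.

I expect YES to give somewhat broader coverage, and it may supply compounds such as pyrophen that I would otherwise miss. No single condition reveals everything a fungus can produce, so I will describe the library as the metabolites detected under these conditions. I can start the cultures this afternoon.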